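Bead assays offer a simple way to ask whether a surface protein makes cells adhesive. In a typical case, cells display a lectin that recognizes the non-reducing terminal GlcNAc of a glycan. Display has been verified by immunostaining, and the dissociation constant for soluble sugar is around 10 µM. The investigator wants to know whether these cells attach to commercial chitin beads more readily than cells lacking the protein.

Prepare the beads by limited chitinase digestion, stopping while they remain intact, and rinse away the soluble products, which compete for binding. Internal cleavage supplies fresh non-reducing ends. Without it, accessible ends can apparently be too sparse for weak bonds to act together, and a functional lectin may score as inactive. Assay displaying and control cells on both digested and untreated beads, choosing the shortest digestion that resolves the two populations. This comparison matters because the effect is not established across lectins or bead sources. Domains that bind along chains should need no pretreatment.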